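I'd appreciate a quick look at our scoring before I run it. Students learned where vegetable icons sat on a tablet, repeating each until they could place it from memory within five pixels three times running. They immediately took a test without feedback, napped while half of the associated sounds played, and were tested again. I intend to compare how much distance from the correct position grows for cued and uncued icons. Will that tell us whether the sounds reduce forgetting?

Yes, that suits your design. Distance from the target can mask a cueing benefit when loose training lets people settle on their own inaccurate positions, and then you would measure from their earlier placements. Your students had to land within five pixels repeatedly, so the learned and correct positions are practically identical.

Go ahead and calculate each icon's distance from its target at both tests. Subtract the earlier from the later, average by condition within each student, and test the uncued minus cued differences against zero. A positive difference indicates less forgetting with sounds.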